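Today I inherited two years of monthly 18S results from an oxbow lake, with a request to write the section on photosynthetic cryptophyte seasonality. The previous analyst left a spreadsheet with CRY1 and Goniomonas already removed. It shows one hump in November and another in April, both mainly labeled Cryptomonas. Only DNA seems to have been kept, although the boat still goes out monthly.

Can I call these two algal blooms? That would require the remaining reads to come from cells with chloroplasts, and the earlier cleanup doesn't ensure it. Large numbers of colorless cryptophytes may carry the same genus labels as their pigmented relatives. November could be mostly heterotrophs. The case for such hidden cells is indirect and hardly tested across lakes, so I can't assume that either.

What I need is a count of plastid-bearing cells. I'll ask the regional monitoring office today for microscopy records or stored bottles. Failing that, my caption will read "relative 18S abundance of cryptophytes with and without plastids, excluding CRY1 and Goniomonas," and I'll leave photosynthetic seasonality unresolved.

From the next boat trip onward, we'll fix water as well. I'll mark cryptophytes with a fluorescent probe, check each for a glowing chloroplast against a pigmented control, and multiply the plastid-bearing fraction by cryptophytes per milliliter. Those values will become the seasonal curve. If autumn reads climb again while that curve and the pigments stay low, I'll look to the colorless counts for the explanation.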